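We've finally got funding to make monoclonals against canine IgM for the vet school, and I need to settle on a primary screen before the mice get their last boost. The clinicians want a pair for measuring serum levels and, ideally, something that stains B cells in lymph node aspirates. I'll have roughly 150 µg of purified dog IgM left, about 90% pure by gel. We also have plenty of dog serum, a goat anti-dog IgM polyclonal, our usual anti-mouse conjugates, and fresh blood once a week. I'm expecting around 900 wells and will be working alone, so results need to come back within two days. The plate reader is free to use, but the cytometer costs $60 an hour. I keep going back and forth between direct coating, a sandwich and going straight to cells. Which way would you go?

I'd use the sandwich, capturing IgM from dog serum, and save the cytometer for the hits. It presents native IgM, spares your purified stock and selects antibodies that already work in a serum assay. Direct coating would use 45 to 90 µg and also pick up antibodies to contaminants and denatured protein, while 900 wells by flow is a lot for one person.

Coat ten or eleven plates overnight with the goat antibody at 2 µg/mL, 50 µL per well, and block with BSA. Add serum at about 1:500, supernatant at 1:2, then anti-mouse HRP, for an hour each with washes between. You'll have results that day. Use an IgG Fc-specific conjugate, ideally adsorbed against goat and dog Ig. The coat may also bind mouse IgM, in which case a general anti-mouse Ig would score IgM secretors as hits whatever their specificity.

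Try it now with a tail bleed, using normal mouse serum and medium as negatives. Cross-reactivity varies between antisera, so also confirm that an irrelevant mouse IgM reads at background with and without dog serum. Check that the goat antibody is µ-specific, because light chain reactivity will capture IgG too. If it isn't, buy one that is. Direct coating at 1 µg/mL is the fallback if you can't get a clean background in time.

On day two, retest positives on captured IgM, goat coat without serum, and dog IgG, which you can buy or purify from your serum. Keep those that recognise only IgM, and exclude IgA reactivity in the finalists. Expand, freeze and subclone promptly.

Take the best 30 to 50 to flow with the next blood delivery, which should need an hour or two of instrument time. Wash the cells well, since plasma IgM competes, and look for staining of CD21-positive lymphocytes with T cells negative. Include moderate ELISA positives, as the brightest may not stain best, and confirm the winners on node aspirates.

For the serum pair, purify and biotinylate your best few and test all combinations, using the saved IgM as a provisional standard. Include each antibody against itself, because IgM's repeated epitopes often let one clone do both jobs.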